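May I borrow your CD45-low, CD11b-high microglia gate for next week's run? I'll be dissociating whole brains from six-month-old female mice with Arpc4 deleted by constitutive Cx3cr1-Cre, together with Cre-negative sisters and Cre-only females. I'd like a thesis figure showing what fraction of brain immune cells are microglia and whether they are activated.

Each dot on your plot gets its position from the antibody a cell binds. In these adult knockouts, microglia are reactive yet still bind little anti-CD45, and they form separate CD11b-bright and CD11b-dim populations. My gate would cut off the dim one.

Stain all groups together and begin with every live CD45-positive singlet. Drop cells bearing CD3, CD19, Ly6C or Ly6G, then compare the whole CD11b spread against the sisters. Don't interpret low CD45 as a resting state. Build your figure around each population's fraction and staining intensities per animal.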